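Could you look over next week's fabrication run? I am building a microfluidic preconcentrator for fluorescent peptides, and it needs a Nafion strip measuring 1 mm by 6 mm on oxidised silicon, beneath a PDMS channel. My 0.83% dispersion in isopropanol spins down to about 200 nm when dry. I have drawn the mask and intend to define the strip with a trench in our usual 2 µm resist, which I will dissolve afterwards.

Keep the mask, but make the trench 15–20 µm deep, using AZ 4620 or similar. Your strip begins as roughly 70 µm of dispersion, so being ten times taller than the dry polymer gives the resist no assured advantage. A deep trench should divide the liquid as the isopropanol evaporates, whereas a shallow one encourages a connected film that rips on removal.

Process one practice chip first, since support for this choice comes from a single laboratory. Profile its strip, and apply less Nafion if any spans the walls.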